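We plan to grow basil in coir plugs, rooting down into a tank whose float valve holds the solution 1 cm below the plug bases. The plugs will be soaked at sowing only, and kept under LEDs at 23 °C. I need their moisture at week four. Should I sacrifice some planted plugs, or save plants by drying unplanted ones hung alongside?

A drifting solution level is the obvious worry, but your float valve takes care of that. Consider instead what the blank lacks: anything spanning the space beneath it. Closely packed wet filaments conduct liquid upwards, so an object trailing them can stay soaked while its bare twin dries.

Basil roots could supply your coir in this way, in which case the blanks would read far too low.

Sacrifice the planted plugs. With chrysanthemums in peat, a mere three roots adhering across 1–2 cm can sustain more than 70% water by volume, although pots may be dry before roots cross. For basil in coir this is a suspicion, so test it. Without lifting the plugs, sort them into those with wet bundles, separate roots or no roots in solution. Oven-dry some of each, and report each group's frequency and grams of water per 100 cm³. Also tease apart the bundles under a few spare plugs. If the roots are wicking, those should become drier than undisturbed neighbours.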